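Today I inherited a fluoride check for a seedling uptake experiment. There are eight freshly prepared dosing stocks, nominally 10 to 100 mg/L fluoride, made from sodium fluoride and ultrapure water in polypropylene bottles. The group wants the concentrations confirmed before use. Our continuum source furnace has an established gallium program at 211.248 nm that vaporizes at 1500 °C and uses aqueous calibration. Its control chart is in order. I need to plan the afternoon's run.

The 1500 °C setting makes me pause, because GaF forms efficiently by 1200–1300 °C. In extracts containing calcium or phosphate, I would stay near 1300 °C. Going hotter lets calcium lower recovery, probably by forming CaF, and strengthens phosphate's overlapping spectrum.

These bottles, however, hold only sodium fluoride in ultrapure water. There is no calcium or phosphate for the heat to act on, and the diluted stocks will match my standards. Any sensitivity lost at 1500 °C will be lost equally in both. I will use the established program.

1. I will dilute each stock to about 0.1 mg/L with ultrapure water, using factors from 100 to 1000. My standards will come from an independent fluoride solution and stay within the linear range, up to roughly 0.4 mg/L.

2. I will condition the zirconium-coated platform at 1100 °C with palladium–zirconium modifier containing 5 µg palladium, plus 30 µg gallium. Once it cools, it gets 6 µL of solution, a further 30 µg gallium and 20 µg sodium acetate.

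3. Pyrolysis stays near 500 °C, safely below the losses that occur above 700 °C. Vaporization stays at 1500 °C.

4. I will confirm excess gallium from its line near 211.20 nm. The reagent can carry some fluoride, so I will measure blanks first and repeat them to watch for carryover.

5. I will subtract the blank from each integrated absorbance, divide by the calibration slope and multiply by the dilution factor. Standard addition would have no matrix effect to correct here.

6. I will run replicates and the usual control, since individual readings can differ by about 10%. Any stock that looks off will get a fresh dilution and an electrode check.

Provided the control passes, I can report the concentrations straight from the aqueous calibration.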